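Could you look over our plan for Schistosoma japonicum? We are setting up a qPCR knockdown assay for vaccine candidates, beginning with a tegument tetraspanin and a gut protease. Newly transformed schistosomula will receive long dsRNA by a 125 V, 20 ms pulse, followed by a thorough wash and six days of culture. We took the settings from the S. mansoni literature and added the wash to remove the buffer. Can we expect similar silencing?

Check whether your source left the dsRNA in the culture. Emptying a cuvette holding 30 µg into 1 ml provides a full soaking dose, so the pulse can get credit for what the medium did.

In newly transformed S. mansoni, that continuing exposure does most of the work, probably through early ingestion. An immediate wash leaves about 0–15% knockdown in the gut and around 50% in the tegument, whereas soaking without any pulse generally exceeds 75% in both. The evidence is limited, other laboratories' findings are mixed, and your species may differ, so pilot both genes.

1. Divide each batch among soaking alone, pulsing then soaking, pulsing then washing, and pulsing before adding dsRNA.
2. Give every arm a matching irrelevant-dsRNA control.
3. Culture about 400 worms in 1 ml of Basch Medium 169 with 5% serum, including 30 µg/ml dsRNA in all but the washed arm.
4. Measure transcripts on day 6 with primers outside the dsRNA region.

The washed arm estimates what the pulse achieves alone. If soaking matches pulsing plus soaking, omit electroporation.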